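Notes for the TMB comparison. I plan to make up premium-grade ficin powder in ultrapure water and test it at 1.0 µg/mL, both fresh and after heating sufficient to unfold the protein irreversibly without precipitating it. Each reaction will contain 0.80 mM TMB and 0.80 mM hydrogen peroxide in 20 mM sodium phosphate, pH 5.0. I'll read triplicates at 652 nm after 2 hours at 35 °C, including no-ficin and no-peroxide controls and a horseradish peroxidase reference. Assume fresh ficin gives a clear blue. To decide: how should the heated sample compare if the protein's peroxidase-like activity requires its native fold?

The heated sample should stay nearly colourless, with absorbance at 652 nm close to the no-ficin control and well below fresh ficin. If catalysis needs the native fold, irreversible unfolding destroys the active site, and it cannot re-form during the 2 hours at 35 °C. Because nothing precipitates, both reactions contain the same amount of protein, so neither lost material nor turbidity explains the difference. Any faint blue from slow, uncatalysed TMB oxidation will also appear in the no-ficin control, which I'll subtract. The no-peroxide control should remain pale, and horseradish peroxidase should turn blue. Undiminished colour after heating would argue against a requirement for the native fold.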